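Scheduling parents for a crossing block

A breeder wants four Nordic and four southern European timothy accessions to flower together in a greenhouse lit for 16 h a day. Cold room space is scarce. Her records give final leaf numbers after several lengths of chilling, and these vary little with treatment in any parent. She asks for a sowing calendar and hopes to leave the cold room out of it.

The calendar depends on each parent's cold requirement, which these records leave undetermined. Winter cereals make fewer leaves as vernalization proceeds, but timothy can head a month sooner, or head only after cold, with hardly any change in leaf number. Omitting the chilling could leave some parents with no flowers to cross. Measure heading first.

1. Hold vegetative plants at 4–6 °C in short days for 0, 2, 10, 12 and 15 weeks, alongside known northern and southern checks. Start the longest treatment first so that all finish together.
2. Move them to 15–20 °C and 16 h days. Days of 12 h can prevent flowering even after chilling, while 20 h days can replace cold in northern types and belong only in an extra treatment.
3. For about 100 days, record heading dates and the proportion heading, listing plants that never head.
4. Sort tillers into vegetative, elongating and generative. An elongating tiller has palpable nodes but a vegetative apex, so dissect any doubtful ones.
5. Calculate 100 × generative tillers ÷ total tillers, separately for main and side tillers. Main tillers saturate first and can understate what the whole plant needs.

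A parent is cold-requiring if only chilled plants head, facultative if cold advances or increases heading, and unresponsive if it heads equally fast and fully without cold. State the photoperiod with each class. If nothing heads, retest in longer days.

For the calendar, give each parent the chilling beyond which heading date and both percentages stop improving. Count back from the desired heading date by its days to heading, its chilling period and the time needed to raise seedlings.

This guidance rests on limited greenhouse evidence, and origin predicts response only roughly. Confirm that the checks separate, and repeat the test before fixing the dates.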